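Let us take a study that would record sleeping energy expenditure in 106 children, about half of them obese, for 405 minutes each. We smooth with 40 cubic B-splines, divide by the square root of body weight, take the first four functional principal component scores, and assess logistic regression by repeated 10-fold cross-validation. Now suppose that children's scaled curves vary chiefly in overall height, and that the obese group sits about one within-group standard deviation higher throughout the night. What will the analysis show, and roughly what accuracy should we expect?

Functional principal component analysis finds the directions in which curves vary most. Because our curves differ chiefly in height, the first component will be nearly flat, and its score will essentially be each child's average scaled expenditure. The next three will describe smaller differences in shape.

We might ask whether reducing 405 readings to four scores throws away something that separates the groups. That would require the group difference to lie in a low-variance feature, such as a brief dip at a particular hour. Here it is a shift lasting all night, which lies along the very component we capture best, so we lose almost nothing useful.

The analysis will therefore show higher first scores in obese children, with a clearly significant logistic coefficient and little contribution from the other three. For two roughly normal groups of equal size and spread, one standard deviation apart, the best threshold lies halfway between their means. Each mean is then half a standard deviation from the threshold, giving about 69% correct classification and an area under the ROC curve of about 0.76.

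Estimating four coefficients from about 95 children per training set costs a little, so we should expect cross-validated accuracy of roughly 66–69%. Our particular sample could easily land five points either side, however often we repeat the folds. The groups differ clearly on average, but they overlap enough that we will misclassify about one child in three.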